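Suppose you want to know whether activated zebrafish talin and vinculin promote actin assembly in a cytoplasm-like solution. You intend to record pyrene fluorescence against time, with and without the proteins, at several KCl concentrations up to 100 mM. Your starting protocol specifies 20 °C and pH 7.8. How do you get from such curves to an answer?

Every polymerization curve reflects salt, temperature and pH at once. Fluorescence tracks polymer, so write its maximum slope as V(salt, temperature, pH).

Actin's own rate also depends on these settings. Stimulation is therefore S = V with proteins / V of actin alone, with both measured in the same condition.

A KCl series samples S at just one temperature and pH. Finding S near 1 there cannot fix its value elsewhere. Indeed, activated talin and vinculin mutants lose nucleation by 75 mM KCl at 20 °C and pH 7.8, but stimulate polymerization strongly in 100 mM at 37 °C and pH 7.0. Whether warmth, pH or both are responsible is unknown. Zebrafish normally live cooler, so check your versions directly and don't assume a warm result holds in the fish.

It follows that you should set all three variables together, adjusting pH at the working temperature, and obtain S for each protein and the pair. Since faulty protein also gives S near 1, include 25 mM KCl at 20 °C and pH 7.8, and check the preparation if nothing works.

If salt removes stimulation, retest that concentration at 37 °C and pH 7.0. Continue there if it returns, and otherwise report activity detected only in low salt.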